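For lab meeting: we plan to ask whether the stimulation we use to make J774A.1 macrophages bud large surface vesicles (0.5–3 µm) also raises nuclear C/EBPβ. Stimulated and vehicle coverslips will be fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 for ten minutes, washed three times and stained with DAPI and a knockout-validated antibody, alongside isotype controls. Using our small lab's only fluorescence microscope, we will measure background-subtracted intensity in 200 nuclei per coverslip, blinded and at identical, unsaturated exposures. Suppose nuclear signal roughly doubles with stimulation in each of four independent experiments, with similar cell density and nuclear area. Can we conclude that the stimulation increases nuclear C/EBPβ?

The main thing to establish is whether your processing could double the nuclear signal without any change in nuclear protein. Paraformaldehyde can itself produce membrane blebs, and Triton followed by washing can strip or dissolve surface vesicles. Both would be troublesome if you were counting vesicles or measuring their cargo. Your readout, however, is a protein crosslinked inside the nucleus before the detergent arrives, and ten minutes in 0.1% Triton is a routine way to reach it.

Could stimulated cells, with their remodelled membranes, simply admit more antibody? Both groups are permeabilized after fixation, so prior differences in plasma membrane leakiness should have little influence. Fixation can mask epitopes, but it is the same in both groups, and nothing you describe suggests a twofold difference in masking. Any effect of the solvent is shared by your vehicle coverslips.

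The antibody can also bind macrophage Fc receptors, whose abundance may change with stimulation. Your isotype controls address that, while the knockout validation supports recognition of the right protein. Those isotype coverslips would also reveal induced autofluorescence or DAPI bleeding into the antibody channel.

The stimulus itself might shrink nuclei, concentrating the signal, or detach cells and leave a bright subset behind. Similar nuclear area and cell density argue against both at anything like the scale required. Out-of-focus cytoplasmic light is an unlikely source of a doubling for a predominantly nuclear protein in adherent cells. Blinding and identical, unsaturated exposures cover the main measurement biases, and agreement across four independent experiments makes a staining accident improbable.

So yes, with that result the risk of an artefact is small, and you can conclude that the stimulation increases nuclear C/EBPβ. Go ahead as planned, treating the four experiments as your replicates.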